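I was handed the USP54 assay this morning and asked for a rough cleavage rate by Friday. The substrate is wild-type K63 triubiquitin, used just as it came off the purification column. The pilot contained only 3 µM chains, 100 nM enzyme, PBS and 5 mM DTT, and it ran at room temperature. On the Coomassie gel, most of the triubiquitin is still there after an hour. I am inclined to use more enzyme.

The usual response to slow cleavage is to raise the enzyme concentration, and its flaw is that it can conceal interference from a label. That happens when USP54 meets tetracysteine-tagged chains labeled with FlAsH. The dye impairs the enzyme, and adding more produces a convincing gel with an understated activity. In that case I would rebuild the chains with TAMRA–maleimide on a single proximal C-terminal cysteine and check them against unlabeled ones first.

My chains are wild type and came straight off the column, though. There is no tag or dye in the tube, and Coomassie touches the protein only after the reaction has ended. I can titrate as usual.

1. I will keep the substrate at 3 µM in the same buffer at room temperature and try 300 nM USP54, with 600 nM alongside in case that is still slow.
2. I will take a zero sample, then stop aliquots in SDS sample buffer at 1, 2, 5, 10, 20, 40 and 60 minutes. A tube without enzyme will show whether the chains are stable.
3. I will separate everything on 4–12% Bis-Tris gels and stain with Coomassie. I expect diubiquitin to build up, because USP54 cuts it more slowly.
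4. I will pick the concentration that gives both early points at low conversion and a clear decline, shifting the sampling times if necessary.
5. I will divide each triubiquitin band intensity by its starting value and fit that fraction to exp(−k_obs·t).
6. I will report k_obs as an apparent rate, together with the concentrations, buffer and temperature.

These gels cannot tell me which bond goes first, since either cut gives monoubiquitin and diubiquitin. I was asked only for a rough rate, so the chains I have will do.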